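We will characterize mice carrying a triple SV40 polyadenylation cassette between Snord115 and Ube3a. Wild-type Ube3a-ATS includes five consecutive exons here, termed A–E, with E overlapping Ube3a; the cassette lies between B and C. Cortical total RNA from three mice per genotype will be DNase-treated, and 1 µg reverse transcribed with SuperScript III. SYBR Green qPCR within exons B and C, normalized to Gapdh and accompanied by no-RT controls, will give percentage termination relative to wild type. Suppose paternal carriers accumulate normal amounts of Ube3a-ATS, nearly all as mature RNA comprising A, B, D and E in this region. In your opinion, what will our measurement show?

An exonic qPCR counts only RNA that retains the target exon, so signal falls whether transcription stops upstream or the exon is spliced out. Here, carrier transcripts contain D and E, meaning that polymerase has passed the cassette, while splicing from B to D removes C.

Exon B will therefore be near wild-type levels and exon C very low, and your calculation will falsely indicate nearly complete termination. Normal amounts of antisense RNA still extend into Ube3a, so the paternal allele will probably remain silenced. Neither Gapdh normalization nor no-RT controls will reveal this. Add assays for D and, with strand-specific reverse transcription, E, and confirm skipping by sequencing a B-to-D product.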